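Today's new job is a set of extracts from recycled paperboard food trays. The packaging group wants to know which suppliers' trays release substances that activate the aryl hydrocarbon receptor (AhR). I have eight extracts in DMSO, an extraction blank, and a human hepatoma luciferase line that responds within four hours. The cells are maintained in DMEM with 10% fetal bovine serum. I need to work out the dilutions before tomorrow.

My first decision is the diluent. DMEM alone can push an AhR reporter hundreds of times above saline, and bovine serum suppresses that inconsistently, so active trays could look clean. I will rinse the cells and expose them for four hours in warm calcium- and magnesium-free phosphate-buffered saline, check attachment and viability, and divide by DMSO-matched controls in that fluid. I will retest the leaders in pure adult human serum, where their order could flip. Evidence across cell lines is thin, so I will also compare vehicle signals in all three fluids.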